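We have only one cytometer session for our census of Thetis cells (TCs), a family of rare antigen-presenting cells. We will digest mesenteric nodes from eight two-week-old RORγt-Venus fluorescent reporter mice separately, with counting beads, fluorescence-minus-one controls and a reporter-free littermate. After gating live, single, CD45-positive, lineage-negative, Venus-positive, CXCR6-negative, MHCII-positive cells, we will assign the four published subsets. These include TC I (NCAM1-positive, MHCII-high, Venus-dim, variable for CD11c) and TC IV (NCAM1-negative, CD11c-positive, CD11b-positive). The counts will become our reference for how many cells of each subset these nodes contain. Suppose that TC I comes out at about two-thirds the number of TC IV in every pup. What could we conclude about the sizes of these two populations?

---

A ratio that repeats in eight separately processed pups is hard to blame on chance. If either subset were equally likely to come out ahead, all eight would agree in direction only once in 128 tries. So rarity and counting noise do not worry me much. But would a TC I cell and a TC IV cell have the same chance of being counted?

Variable CD11c on TC I is harmless here, since the parent gate does not require it, and high MHCII makes that gate easy to pass. Venus is different. Every cell must be called Venus-positive before it is assigned a subset, and TC I is dim. If its distribution overlaps autofluorescence, the lower part is discarded while brighter subsets are retained. How much loss would matter? With 300 cells of each type, losing a third of TC I gives 200 against 300, exactly the proposed result. Losing half would mean that TC I was really the larger population. The same threshold would repeat that error in every pup.

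Would the controls expose it? The reporter-free littermate and fluorescence-minus-one samples show where background ends, but not how many real TC I cells lie within it. Beads convert gated events into absolute numbers, so they scale both counts equally and restore nothing. Digestion might also release the subsets unequally, although I have no specific reason to expect that, whereas the dimness is already known.

I would conclude that the recovered, detectably Venus-positive TC I cells number about two-thirds of TC IV, while the true ranking remains unresolved. I am confident that undercounting is a real risk, though I cannot tell its size, so the TC I figure should enter the reference as a lower bound. In the single session, I would record without a Venus cutoff and inspect Venus among NCAM1-positive, MHCII-high cells passing the other gates, comparing against the littermate to see whether the population clears the boundary or is cut by it.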